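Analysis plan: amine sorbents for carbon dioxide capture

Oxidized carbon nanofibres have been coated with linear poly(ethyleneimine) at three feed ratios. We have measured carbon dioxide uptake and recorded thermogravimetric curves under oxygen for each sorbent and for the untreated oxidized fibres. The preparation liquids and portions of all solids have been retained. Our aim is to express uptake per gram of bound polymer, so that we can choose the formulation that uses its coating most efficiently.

A thermogravimetric curve arises from all the material that volatilizes or burns during heating, including any carbon support. Oxidized nanotubes appear to burn early once coated with polyamines, inflating blank-corrected loadings as much as two- to threefold. Similar behaviour in our fibres would make the polymer look much less efficient, and an uncoated control would give no warning.

Loadings will therefore come from a nitrogen balance.

1. Sorbents will be washed to remove free polymer and other nitrogen-containing residues.
2. Dried, degassed sorbents, starting fibres and the applied polymer will undergo replicate CHN analysis.
3. Where the nitrogen gain clearly exceeds scatter, we will calculate polymer wt% = 100 × (N_sorbent − N_fibres)/(N_polymer − N_fibres), with nitrogen in mass percent. Bound and neat polymer are assumed to share one composition.
4. Uptake per gram of sorbent will be divided by the polymer mass fraction.

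The concern is inferred from limited nanotube evidence and may not extend to fibres. We will apply no fixed correction, and will flag thermal losses well above the nitrogen-based loading plus the fibres' own contribution.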